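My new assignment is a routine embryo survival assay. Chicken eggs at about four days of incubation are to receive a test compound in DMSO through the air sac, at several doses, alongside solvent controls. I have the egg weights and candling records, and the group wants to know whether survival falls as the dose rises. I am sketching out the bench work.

What I must minimise is each egg's time upright once dosed. My rhythm will be to inject, seal and lay the egg sideways within seconds, and only then pick up another. Incubation continues horizontally. Working by the trayful would leave eggs standing for minutes, which reportedly kills more embryos, controls included, and could distort my dose response. The likely cause is that the embryo floats up beneath the concentrated solvent. That rests on experience alone, so I will first check my technique by comparing DMSO-only eggs with uninjected ones.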